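**Analyzing TCR counterscreens**

A patient's fibroblasts that fail to stain for the copper pump ATP7A seem to have lost the protein. Yet a Western blot may show a normal amount. Staining requires the pump to be concentrated in the Golgi, and dispersed molecules are too faint to see. An assay with such a hidden condition turns some positives into blanks.

Consider that before fixing an analysis rule.

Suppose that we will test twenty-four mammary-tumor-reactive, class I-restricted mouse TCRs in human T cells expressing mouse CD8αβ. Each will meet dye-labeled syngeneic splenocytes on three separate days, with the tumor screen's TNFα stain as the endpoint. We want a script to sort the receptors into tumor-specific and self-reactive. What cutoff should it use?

Recognition is our protein, and stimulation sufficient for cytokine production is our Golgi concentration. Splenocytes probably supply less antigen than tumor, so a real response may sit within the noise. Any sensible TNFα cutoff could then put self-reactive receptors in the tumor-specific column.

We have no blot for recognition, but the degranulation marker CD107a can be clearly positive where TNFα is marginal. The script needs both.

1. Add anti-CD107a at the start, and brefeldin A plus monensin at one hour. Stain at five hours.
2. For each marker, take background as the higher of the same TCR in medium or irrelevant TCRs on splenocytes.
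3. Call self-reactivity when either marker reproducibly exceeds background by three standard deviations of the negative controls. Don't transfer TNFα fold-change cutoffs to CD107a.
4. Assign provisional tumor specificity only when both markers are negative and the controls work.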